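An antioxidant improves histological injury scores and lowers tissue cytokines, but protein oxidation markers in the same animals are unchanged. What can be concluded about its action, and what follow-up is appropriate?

You can conclude that the compound reduces injury and inflammation in this model, but you haven't shown that it does so as an antioxidant. Nor have you excluded that, since protein oxidation at one time point captures only part of redox biology.

First check that the markers rose in injured animals relative to healthy controls and that the assay is within its linear range. Without a measurable rise, there was nothing to reverse. If that holds up, I'd consider these explanations, roughly in order:

1. The markers miss the relevant chemistry. A compound can limit lipid peroxidation or peroxide signaling without changing carbonyls or nitrotyrosine. Match the readout to its expected action, using F2-isoprostanes for lipids, or glutathione and peroxiredoxin redox states for peroxides.

2. Sampling missed the effect. Check the interval since the last dose. With short-acting tempol, nitrotyrosine in inflamed skin can fall and rebound within a day even as pathology improves, though other drugs and tissues may differ. Stable adducts can also predate treatment, and homogenates dilute changes confined to one cell type or organelle. Stain sections, and collect tissue early in the injury, near peak drug exposure.

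3. The protection comes from another activity. Many antioxidants also act directly on inflammatory enzymes or signaling. Test a close analog lacking redox activity, because equal protection at similar exposure would argue strongly for a different mechanism.

The quickest start is to use what you have, measuring isoprostanes in tissue stored at minus 80°C and staining existing blocks for oxidative adducts. Lower isoprostanes favor the first explanation, while a localized decrease favors the second.

For the next cohort, include healthy, vehicle and two dose groups, with early and late harvests, and measure tissue drug levels. If the compound clears quickly, pilot collection about 30 minutes after a dose, a few hours later and just before the next, with matched vehicle controls. Block thiols with N-ethylmaleimide at collection for the redox assays, since they oxidize during handling. Look for a redox change that precedes the improvement, because having fewer inflammatory cells will itself lower oxidant production. Similar protection from an unrelated antioxidant with the same target would strengthen the case.

If suitable markers remain unchanged despite adequate exposure, even soon after a dose, describe the compound as protective and anti-inflammatory, and use early transcriptional profiling to look for its pathway.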